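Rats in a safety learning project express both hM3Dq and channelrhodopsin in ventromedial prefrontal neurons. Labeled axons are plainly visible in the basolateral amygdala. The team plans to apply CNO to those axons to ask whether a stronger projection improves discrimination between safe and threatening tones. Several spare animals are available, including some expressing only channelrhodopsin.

**Will CNO necessarily strengthen the projection?**

No. Terminal hM3Dq can suppress transmission, plausibly by around a third in slices of this pathway.

**Can the team assume suppression instead?**

No. The evidence is narrow and findings differ between labs, so they should check their own synapse.

**Which measurement decides whether to proceed?**

They should record light-evoked excitatory currents in amygdala slices, add 10 μM CNO, and run a two-sided test on 100 × (CNO − baseline)/baseline. Only an increase that is absent from channelrhodopsin-only controls supports calling the treatment activation.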